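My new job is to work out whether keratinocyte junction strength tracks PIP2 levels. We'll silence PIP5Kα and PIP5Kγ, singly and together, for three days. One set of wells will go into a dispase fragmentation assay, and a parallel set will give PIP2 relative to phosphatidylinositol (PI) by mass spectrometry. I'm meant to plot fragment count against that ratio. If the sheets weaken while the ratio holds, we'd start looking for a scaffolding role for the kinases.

The scaffolding idea would rest entirely on my horizontal axis. In MCF10A cells, the double knockdown lowers measured PI with viability largely intact, whereas single knockdowns don't lower it. Perhaps keratinocytes escape this, but if PI and PIP2 per cell both dropped by a quarter, I'd see a flat ratio and wrongly dismiss PIP2.

So PI comes before the plot. For each knockdown, I need at least three experiments with matched controls, with PI corrected by its internal standard alone. I'll accept the ratio only where the confidence interval rules out a PI shift large enough to alter the relationship with junction strength.

Where it doesn't, I'll try total protein and examine the scatter. That substitute is too noisy for a change of about 20% in the MCF10A double knockdown, so it has to earn its place here.

Any condition without a usable denominator stays off the plot, with PIP2 marked undetermined. For those, I'll try 30-minute dose series of two PIP5K inhibitors against vehicle, remeasure PI, and postpone the scaffolding project.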